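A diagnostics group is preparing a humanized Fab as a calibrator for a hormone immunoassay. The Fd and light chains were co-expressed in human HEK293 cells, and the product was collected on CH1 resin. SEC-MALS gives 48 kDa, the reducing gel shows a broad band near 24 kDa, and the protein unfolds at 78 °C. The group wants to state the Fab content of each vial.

These data arise from whatever the cells secrete and the resin retains. Ordinarily, BiP holds CH1 inside the cell until light chain arrives. Some humanized heavy chains instead escape as stable, disulfide-linked pairs, even with light chain present. This happens in CHO cells. Its frequency in HEK293 is not established, so the batch itself must be checked.

Fd and light chain each weigh about 25 kDa. Both Fd–light and Fd–Fd therefore weigh about 50 kDa and reduce to similar bands. Both carry CH1, and their melting temperatures can coincide. Any mixture of them could produce these results, so we need measurements that change with composition.

First, identify the species. If the reduced chain masses, including modifications, are H and L, the candidates weigh H + L, 2H and 2L, each less 2 Da per disulfide. Search for all three by non-reduced intact LC-MS.

Second, count the chains. Suppose only Fab and Fd dimer are found, and let f be the mole fraction of dimer. Each Fab supplies one Fd and one light chain, while each dimer supplies two Fd chains. One mole of protein thus yields (1 − f) + 2f = 1 + f moles of Fd and 1 − f moles of light chain. Their ratio is

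R = (1 + f)/(1 − f),

which rearranges to

f = (R − 1)/(R + 1).

Third, measure R by reducing the sample, resolving the chains and calibrating their signals in moles. A ratio of 2, for example, would mean one-third dimer, even though both chains are plainly present. Free light chain or light–light dimer would invalidate this calculation.

Finally, multiply total moles of protein by 1 − f to obtain Fab content. The dimer should not be counted on to bind hormone. If it is present, remake the calibrator with more light-chain plasmid and repeat the intact mass and binding measurements before assigning a value.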